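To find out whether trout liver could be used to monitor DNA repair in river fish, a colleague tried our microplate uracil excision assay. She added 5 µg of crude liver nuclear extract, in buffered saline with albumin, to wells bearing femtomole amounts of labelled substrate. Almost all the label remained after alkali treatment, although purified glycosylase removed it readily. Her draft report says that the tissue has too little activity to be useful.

Repeat the assay with nonspecific DNA in samples and standards, starting with 1 µg/ml herring sperm DNA. Without it, active extract can look inactive, increasingly so above about 0.5 µg per well, probably because other nuclear proteins occupy the substrate. The purified control escapes this problem.

These amounts are not established for trout. Vary competitor at 5 µg of extract and adopt the smallest dose that maximizes cleavage while sparing the standards. Judge the tissue only after checking that activity scales with protein and that lesion-free DNA remains intact.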